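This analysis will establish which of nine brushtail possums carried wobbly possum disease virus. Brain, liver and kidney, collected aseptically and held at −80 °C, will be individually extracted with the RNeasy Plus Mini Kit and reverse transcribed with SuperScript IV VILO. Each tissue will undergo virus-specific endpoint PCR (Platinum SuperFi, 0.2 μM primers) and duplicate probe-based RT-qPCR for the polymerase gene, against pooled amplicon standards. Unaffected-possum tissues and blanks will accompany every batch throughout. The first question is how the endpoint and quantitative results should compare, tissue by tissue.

The standards are amplicon DNA, so they bypass extraction and reverse transcription, and the qPCR will report cDNA copies, which will underestimate viral RNA. This affects absolute loads, but both assays use the same cDNA, so it will not disturb their comparison.

The two should therefore agree in nearly every tissue. Samples with moderate or high copy numbers should give a clear band of the expected size and closely matched qPCR duplicates, while virus-free tissues should be negative in both. Band brightness will follow load only loosely, because endpoint PCR plateaus. Any disagreements should cluster near the detection limit, usually as a late qPCR signal with a faint or absent band, and these samples will be repeated.

Provided the blanks and unaffected-possum tissues remain negative, a possum will be scored as carrying the virus if any tissue is reproducibly positive. Loads may differ among organs, so a negative brain will not overrule a positive liver or kidney. Animals negative in all three tissues will be reported as virus not detected.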